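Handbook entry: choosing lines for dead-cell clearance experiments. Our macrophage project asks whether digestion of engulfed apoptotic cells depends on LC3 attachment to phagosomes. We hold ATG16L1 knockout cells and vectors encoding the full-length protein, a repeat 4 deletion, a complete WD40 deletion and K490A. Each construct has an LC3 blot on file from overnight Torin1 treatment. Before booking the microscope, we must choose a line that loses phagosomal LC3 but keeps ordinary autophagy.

An overnight LC3-II band reflects many hours of production and destruction, so slow and normal lines can finish looking alike. Qualify each line as follows.

1. Exclude the repeat 4 deletion. A broken propeller is worse than an absent one: expect almost no canonical lipidation, and possibly no FIP200 binding despite a retained site. Poor clearance could then reflect either pathway.
2. Start with K490A, which spares Torin1-induced lipidation. Complete WD40 removal can delay autophagy by hours and depress basal turnover.
3. Match expression in stable lines and compare the full-length rescue with parental cells, because excess ATG16L1 can inhibit autophagy.
4. Sample Torin1 responses at 0, 1, 3, 6, 12 and 24 hours to expose delays. Flux is loading-normalized LC3-II with bafilomycin minus that without.
5. Label with azidohomoalanine for 18 hours, chase for two, and measure retention 12 hours later. Compare untreated lines directly, since self-normalization erases basal differences. Greater retention means slower degradation.
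6. Confirm loss of phagosomal LC3, and keep knockout and whole-domain controls throughout. These expectations rest on limited HeLa evidence and other reports differ, so verify them in our macrophages.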